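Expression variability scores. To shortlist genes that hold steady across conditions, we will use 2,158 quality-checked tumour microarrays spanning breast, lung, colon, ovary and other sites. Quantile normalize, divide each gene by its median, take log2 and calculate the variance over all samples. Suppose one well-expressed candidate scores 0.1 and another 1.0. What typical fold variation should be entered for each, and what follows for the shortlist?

Enter about 1.25-fold for the candidate scoring 0.1 and 2-fold for the candidate scoring 1.0. The first belongs on the shortlist ahead of the second, which is a poor choice for a steady gene.

The score is a variance in log2 units, so take its square root to get the standard deviation, then raise 2 to that power. A variance of 0.1 gives a standard deviation of 0.32, corresponding to about 0.8 to 1.25 times the gene's typical level. A variance of 1.0 gives a standard deviation of 1, corresponding to half to twice its typical level. If the log values are roughly normal, about two thirds of tumours fall within those ranges, and about 95% fall within 1.5-fold and 4-fold of the centre, respectively. Dividing by the median centres each gene without changing its log variance. Both candidates are well expressed, so array background is unlikely to explain the gap.

One might wonder whether pooling tumour sites makes the score reflect baseline tissue differences instead of responses to conditions. It does include those differences, and that would matter if the aim were to explain why a gene varies. Here the aim is to find genes that stay steady, and tissue is one of the things they should stay steady across. Total variance is the sum of the between-tissue variance and the average within-tissue variance, so a score of 0.1 means that neither exceeds 0.1. Pooling cannot have made the first gene look falsely stable. The second might owe much of its score to tissue differences, but it would still be unsuitable for a general list.

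Keep the first candidate, recorded as about 1.25-fold typical variation, and drop the second, recorded as 2-fold.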